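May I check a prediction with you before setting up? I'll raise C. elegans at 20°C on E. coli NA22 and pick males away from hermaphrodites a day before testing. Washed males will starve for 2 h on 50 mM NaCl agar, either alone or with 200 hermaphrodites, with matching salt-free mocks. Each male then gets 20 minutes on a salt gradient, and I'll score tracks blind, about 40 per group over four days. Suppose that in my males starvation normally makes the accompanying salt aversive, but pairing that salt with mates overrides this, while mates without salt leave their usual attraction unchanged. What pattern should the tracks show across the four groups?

Your prediction depends on each plate delivering only the intended combination of salt, starvation and mates, so I would consider what else comes along with the worms.

NA22 grows more thickly than OP50, and diet can alter fat stores and behaviour. To change your pattern, though, it would have to prevent two hours without food from registering as starvation, or selectively disrupt the response to mates. It is an ordinary E. coli food, all four groups share it, and your premise is that these males do learn the aversion. It might shift the size of the effect, but there is little reason to expect a different direction.

The 200 hermaphrodites could bring bacteria with them, making their plate a salt-plus-food treatment, which would also preserve attraction. That would take enough food to relieve starvation for two hours, and the traces left after normal washing are unlikely to do so. Just wash them as thoroughly as the males.

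Wash buffer can likewise carry salt onto the mock plates. A few microlitres dispersing through several millilitres of agar adds roughly 0.1 mM, far below your 50 mM treatment, so removing excess liquid is sufficient. Picking and washing are shared across groups, and the day apart gives all males a similar recent social history.

You should therefore see three groups approach salt and one avoid it. Males starved alone on salt should move down the gradient, while males starved on salt with hermaphrodites should move up it. Both salt-free groups should move up it to a similar degree. The key result is that mates shift preference strongly after salt conditioning and hardly at all after mock treatment. The salt-plus-mates group needn't fully match the mocks for that override to be clear.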